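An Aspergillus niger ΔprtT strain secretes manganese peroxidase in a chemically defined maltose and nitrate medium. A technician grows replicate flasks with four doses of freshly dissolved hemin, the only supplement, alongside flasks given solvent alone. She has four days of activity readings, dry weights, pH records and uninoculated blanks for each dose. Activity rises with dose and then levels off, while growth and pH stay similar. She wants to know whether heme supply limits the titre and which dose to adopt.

The natural first move is to plot activity against hemin dose and read the rise as a response to heme. Working through the sources of the signal shows that this is sound here.

Each reading is the sum of assay background, baseline enzyme activity and the supplement's effect. When the supplement is hemoglobin, that last term contains both a heme effect and a protein effect. Heme-free soy or skim milk at about 5–7.5 g/L can reproduce the whole gain, even without prtT, so those controls are needed before crediting heme. Albumin alone is too weak a substitute.

These flasks received only hemin, however. With no added protein, the protein term is zero, and the ordinary analysis applies.

1. Subtract the matching uninoculated blank from every reading, since hemin can itself oxidize some peroxidase substrates in the presence of peroxide. Call the corrected activity A(d, t) for dose d and day t.
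2. Remove the baseline by calculating G(d, t) = A(d, t) − A(0, t). Use the same day for both terms, because unsupplemented activity can peak early and fall.
3. Plot G against dose, with confidence intervals based on independent flasks.
4. Repeat the plot using activity per gram of dry weight. With similar growth, it should have the same shape.
5. Choose the lowest dose that reaches the plateau, and harvest on that dose's best day.

A gain clearly above flask variation supports heme limitation in the unsupplemented medium. The plateau means that extra hemin no longer helps, either because another step has become limiting or because no more dissolves or enters the cells.

Responses to hemin are mixed across laboratories, so the technician should confirm her chosen dose with a new stock and inoculum. She needs no soy or milk cultures to interpret this curve, and her medium can remain defined.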